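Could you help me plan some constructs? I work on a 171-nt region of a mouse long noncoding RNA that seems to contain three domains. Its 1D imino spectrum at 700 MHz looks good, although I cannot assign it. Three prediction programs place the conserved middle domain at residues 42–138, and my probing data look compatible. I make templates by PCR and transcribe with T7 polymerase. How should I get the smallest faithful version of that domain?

Most people would make 42–138, tidy the tails and keep trimming until the spectrum deteriorated. That can leave you with a misfolded or needlessly long RNA. Programs can agree on a nonexistent stem, and probing can miss a real one. More importantly, a fold lost at one length can come back at a shorter one, probably because you have removed an orphaned strand that was stealing partners.

Start with a full-length reference in 20 mM MES, pH 6.0, and 50 mM NaCl at 298 K. The low pH helps you see noncanonical pairs. Keep those conditions for every sample.

Next, make 11–161, 21–151, 31–141 and 41–131, going further if the region you need allows. Keep track of any extra residues introduced for T7, since they can pair too.

Inspect each spectrum for both additions and absences. Distrust a fragment with even one clear new peak. Losing flank peaks is fine, but the core must stay. As a working rule, a peak belongs to the core if any shorter fragment has it at the full-length position.

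Now mix your forward and reverse primers to get lopsided constructs such as 41–151 and 21–131. Keep going in tens, including lengths below your failures, and watch for native peaks returning.

Then comes the step you should least want to skip. If, say, 41–141 has extra peaks and 41–131 lacks core peaks, make 41–132, 41–133 and each subsequent length. Two bad constructs can flank a good one, and a single residue may hold a faraway hairpin together. Afterwards, try shortening the 5′ side.

Take the smallest RNA with a complete core and nothing new, compare its imino NOESY with the parent's, and run a functional assay if you have one. Return to models only then, keeping those compatible with the noncanonical pairs you see.

This advice rests on little evidence, limited to magnesium-free conditions and fine scanning of a 3′ end, so your series may prove more forgiving. Even a good overlay leaves tertiary identity unproven, and if your RNA is really one domain, there may be no core to extract.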